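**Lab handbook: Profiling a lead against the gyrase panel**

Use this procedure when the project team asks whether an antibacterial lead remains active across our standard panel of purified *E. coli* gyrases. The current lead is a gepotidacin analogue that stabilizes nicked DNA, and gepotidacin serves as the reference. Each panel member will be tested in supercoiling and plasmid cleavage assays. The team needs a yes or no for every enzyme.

1. Titrate wild type and variants to saturation at one enzyme concentration, so that cleavage heights are comparable.
2. Calculate 100 × nicked DNA / input DNA, then subtract each enzyme's drug-free value to isolate drug-induced cleavage.
3. Compare these unscaled plateaus, because midpoints ignore height. With gepotidacin, a resistant variant loses most of its cleavage without any rise in IC50 or CC50. This isn't established for analogues, so measure the lead's own plateaus.
4. Treat a collapse as evidence of resistance, and answer yes only where potency and plateau are both largely retained.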